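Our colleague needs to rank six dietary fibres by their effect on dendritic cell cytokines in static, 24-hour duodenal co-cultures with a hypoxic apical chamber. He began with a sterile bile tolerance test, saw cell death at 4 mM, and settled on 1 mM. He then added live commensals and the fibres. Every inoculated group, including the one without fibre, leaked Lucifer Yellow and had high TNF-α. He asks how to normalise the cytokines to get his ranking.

Hold the ranking, because these cytokines may reflect overgrowth after too little bile. Bile and commensals can each destroy a hypoxic monolayer yet spare it together, so the sterile test could not rule out 4 mM. Rerun 0, 2, 4 and 8 mM in the full co-culture, with and without bacteria, since protection needs confirming for his cells. Keep the dose nearest 4 mM whose inoculated wells match sterile, bile-free hypoxic wells in viability and permeability, even if bile alone kills. Then repeat the fibre screen.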